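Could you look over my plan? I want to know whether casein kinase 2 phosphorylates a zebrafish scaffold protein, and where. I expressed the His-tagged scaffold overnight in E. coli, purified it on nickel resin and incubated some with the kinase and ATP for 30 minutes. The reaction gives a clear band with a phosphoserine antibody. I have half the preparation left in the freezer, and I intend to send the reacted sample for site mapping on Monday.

Thaw that other half first. Even without a kinase domain, your scaffold can leave E. coli phosphorylated on serine, threonine and tyrosine, so the band may predate your reaction.

Blot the untreated protein beside complete, no-kinase, no-ATP and inactive-kinase reactions from that batch. Divide each unsaturated signal by the amount of scaffold, then subtract the no-kinase value. Accept only a reproducible increase requiring ATP and active kinase. Submit untreated and reacted samples together, and credit only sites that appear or increase. Phosphatase pretreatment cannot replace this baseline, because bacterial phosphate may survive it.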